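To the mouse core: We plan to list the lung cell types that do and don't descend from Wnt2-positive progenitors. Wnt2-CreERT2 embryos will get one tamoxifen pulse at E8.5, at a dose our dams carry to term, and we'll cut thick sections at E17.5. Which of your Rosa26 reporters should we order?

Pregnancy loss is the usual fear, but your dose is tolerated. We're more concerned that your "don't" column requires a brief treatment to reach every kind of progenitor. Cells that escape a treatment carry on working, and their population loses the credit. Immunologists can remove nearly all neutrophils yet barely slow an implant's oxidative breakdown, possibly because the survivors suffice.

Your escapers are unrecombined progenitors, whose unmarked descendants could put a real fate in the wrong column.

Rosa26 reporters can differ more than tenfold in recombination, for unknown reasons. With this driver, mTmG can light up proximal vessels while missing capillary endothelium, whereas the dimmer R26R-EYFP labels far more cells. Order EYFP and stain with anti-GFP. Before excluding any fate, cross the driver to EYFP/mTmG mice and compare labelled cell types between littermates. Head that second column "not detected".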